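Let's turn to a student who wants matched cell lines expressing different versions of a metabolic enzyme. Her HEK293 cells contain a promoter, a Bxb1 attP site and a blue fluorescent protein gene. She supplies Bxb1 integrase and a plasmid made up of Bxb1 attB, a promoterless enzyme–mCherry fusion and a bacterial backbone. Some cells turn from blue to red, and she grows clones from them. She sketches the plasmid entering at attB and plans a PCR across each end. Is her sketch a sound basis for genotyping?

To decide, ask which enzyme is present and which sites it can use. There is a system in which the familiar sketch misleads you. Give the lambda variant IntC3 a donor with both attB and attL, and it tends to take the whole plasmid in through attL. There you would redraw the map and test each possible route.

Our student is using Bxb1, and her plasmid offers it a lone attB. Nothing competes with that site, so her sketch is sound.

Follow it with me from the left. We pass the promoter, a hybrid att site, the red fusion, the backbone, the other hybrid site and finally the displaced blue gene. You can see why the color changes, since the promoter now drives the fusion.

She should put one primer pair across the promoter and the fusion, and another across the backbone and the blue gene. Then she sequences the bands and checks for extra copies, as she would for any new line, and gets on with comparing her enzymes.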